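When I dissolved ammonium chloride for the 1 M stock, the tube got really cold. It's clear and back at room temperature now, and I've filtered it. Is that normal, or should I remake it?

That's normal, and there's no need to remake it. Ammonium chloride absorbs heat as it dissolves, enough to cool a 1 M solution by a few degrees, and more around the dissolving crystals.

Keep it tightly capped at 4 °C, where it will last for months. If it's for raising endosomal pH, dilute it into medium on the day and keep that medium near pH 7.4, since it works less well as the medium turns acidic.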